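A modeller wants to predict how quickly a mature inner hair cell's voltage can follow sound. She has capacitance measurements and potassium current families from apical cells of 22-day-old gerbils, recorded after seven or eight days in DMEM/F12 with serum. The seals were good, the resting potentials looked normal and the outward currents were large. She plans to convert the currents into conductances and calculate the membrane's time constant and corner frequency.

The calculation depends on which channels were present, so begin with what maintains them.

1. In the animal, hair bundles face endolymph containing only tens of micromolar calcium. Some transducer channels stay open at rest, supplying a depolarising current that maintains the mature state.
2. DMEM/F12 contains about 1.1 mM calcium, which closes most of those channels. The cells remain recordable for at least eight days, but they regress.
3. Fast BK current, normally nanoamperes, should therefore be gone by about day 5. A large, slow delayed rectifier remains, and the immature inward rectifier I_K1 returns, reaching about 100 pA by day 8. Neither a large outward current nor a normal resting potential proves maturity.
4. The outward components can be separated by speed. Step from −84 mV to about −25 mV and take BK as the current at 0.7–1 ms. Then I_K = I(160 ms) − I(early) gives the delayed rectifier.
5. The inward components can be separated by gating. Mature KCNQ4 current deactivates at −124 mV and is measured as peak minus steady current. I_K1 instead activates on hyperpolarisation from −64 mV. Fitting leak at very negative voltages would subtract it away.
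6. Each chord conductance is g = I/(V − E_K). As a first approximation, τ = C/G and the corner frequency is 1/(2πτ), where G is the total conductance at the operating voltage. Missing BK lowers G during brief depolarisations, so these cultures would make the model too slow.
7. The mature parameters should therefore come from acute tissue. If culture is necessary, reverse the cause in step 2 by buffering free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the resulting concentration. This increases resting transducer current and preserves more BK.

The culture timings come from few cells, and preservation may be incomplete. She should compare any cultured cells with acute ones before using their conductances.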